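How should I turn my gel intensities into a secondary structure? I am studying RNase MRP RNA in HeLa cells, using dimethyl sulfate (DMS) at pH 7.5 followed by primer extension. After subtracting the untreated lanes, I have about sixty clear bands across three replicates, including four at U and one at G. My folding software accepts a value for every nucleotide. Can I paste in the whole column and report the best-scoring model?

Pasting in everything could break real helices, because the software would treat your U and G bands as evidence of unpairing. Deleting them altogether would hide something useful, though. In RNA made by cells, repeatable U stops may come from pseudouridine, which looks like U in sequence data but apparently reacts better with DMS.

Start by saving the complete profile, with the five U and G bands in their own color. That is the version to publish. Make a copy with all G and U values set to missing, and fold from that.

Then look up your four uridines in modification databases and test them yourself. The supporting data are narrow and reports conflict, so your RNA may behave differently.

1. Take about 30 micrograms of total RNA from cells that received no DMS.
2. Add the carbodiimide CMCT to 0.17 M in denaturing urea-bicine-EDTA buffer at about pH 9, and give it 10 minutes at 37 °C. Carry a mock tube without CMCT alongside.
3. Precipitate, redissolve in 50 mM sodium carbonate plus 2 mM EDTA at pH 10.4, and leave for four hours at 37 °C. Ordinary G and U lose their adducts, whereas pseudouridine keeps one at N3.
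4. Run primer extensions on both tubes. Suspect incomplete reversal if G and U stop everywhere, and make no call where the mock lane has a strong stop.

A uridine that responds to both reagents is likely an exposed pseudouridine. One responding only to CMCT is likely a pseudouridine protected in cells. One responding only to DMS could be plain U in an odd environment. A missing DMS band does not show that a U is paired or unmodified.

For extra evidence, refold cellular RNA and an unmodified transcript identically and probe both. Bands that only the cellular RNA gives point toward modification. If you cannot run CMCT, describe the four sites as possible pseudouridines and mention local environment as the competing explanation.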